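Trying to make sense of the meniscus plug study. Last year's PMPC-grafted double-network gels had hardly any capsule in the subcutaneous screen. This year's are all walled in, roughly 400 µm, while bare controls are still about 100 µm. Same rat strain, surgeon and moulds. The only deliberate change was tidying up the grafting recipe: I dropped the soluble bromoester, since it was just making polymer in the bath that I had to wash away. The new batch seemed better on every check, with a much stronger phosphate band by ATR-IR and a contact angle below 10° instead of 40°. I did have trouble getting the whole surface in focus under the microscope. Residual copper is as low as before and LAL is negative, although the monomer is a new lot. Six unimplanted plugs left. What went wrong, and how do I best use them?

Most likely you overgrew the coating. The bromoester was sacrificial initiator, setting chain length and building up Cu(II) deactivator. Without it, a thick, swelling graft probably wrinkled the surface, explaining the stronger band, lower contact angle and focusing trouble. Roughness or shed fragments could drive fibrosis despite excellent wetting.

1. Measure roughness on three plugs in PBS by confocal against bare gel and any old stock, then section them for graft depth and stiffness.
2. Rub two in PBS and look for debris.
3. Archive one, and check explant histology for giant cells around ridges or fragments.

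Next graft fresh gels with and without bromoester, using both monomer lots if available, since crosslinking impurities are the runner-up. Aim for about ten repeat units (conversion × [monomer]/[free initiator]) and expect around 40° again. Only implant batches no rougher than bare gel. If washing remains a nuisance, you can try added Cu(II) and shorter reactions, but bromoester sets length more predictably.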